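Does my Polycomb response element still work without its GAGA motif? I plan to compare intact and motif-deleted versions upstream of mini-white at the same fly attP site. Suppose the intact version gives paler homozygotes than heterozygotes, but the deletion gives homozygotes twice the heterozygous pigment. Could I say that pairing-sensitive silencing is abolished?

You need a third line first, carrying the empty reporter at that attP site. At some Drosophila sites, bare mini-white gains severalfold to roughly tenfold in pigment on becoming homozygous, so your deletion could double and still be silencing.

Match age and sex, subtract background, and calculate (construct heterozygote/homozygote) ÷ (empty heterozygote/homozygote) for both versions. If the empty reporter rose sevenfold, your deletion would score 3.5, which reads as weakened but retained pairing-sensitive silencing. Show the underlying pigment values, and report little or none remaining only if the deletion scores near 1.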